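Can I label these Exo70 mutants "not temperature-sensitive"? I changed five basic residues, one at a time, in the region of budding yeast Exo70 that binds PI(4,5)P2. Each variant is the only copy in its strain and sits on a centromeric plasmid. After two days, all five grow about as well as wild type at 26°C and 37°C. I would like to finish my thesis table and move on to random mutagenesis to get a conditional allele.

That label would overstate what you know, and you might abandon a usable allele. Yeast with changes near a lipid pocket can grow at both your temperatures and still fail at 35°C. One possible reason is that PI(4,5)P2 rises with heat and compensates for poor binding. Evidence comes from a handful of Boi1 alleles, so you need to check Exo70 yourself.

For now, write "grows at 26°C and 37°C; intermediate temperatures untested." Then spot dilutions of all five mutants and wild type at 26, 30, 35, and 37°C in incubators you have checked. Give each temperature its own column. If a dip in growth repeats, use the temperature at its lowest point as your restrictive condition.

You could then compare Mss4 overexpression with empty vector at that temperature. Mss4 makes PI(4,5)P2, so rescue would favor lipid compensation, although it would not settle the matter.

For your random screen, include both 35°C and 37°C in the initial replica plating and pick failures from either. You can only retest what you saved.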